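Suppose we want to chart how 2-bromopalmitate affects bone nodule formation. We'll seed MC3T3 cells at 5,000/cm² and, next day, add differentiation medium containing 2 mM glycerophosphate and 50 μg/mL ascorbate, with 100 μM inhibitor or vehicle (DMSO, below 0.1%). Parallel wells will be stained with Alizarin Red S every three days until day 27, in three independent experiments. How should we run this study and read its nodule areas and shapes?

Over 27 days, we might wonder whether DMSO itself shifts mineralization. However, below 0.1% its influence is usually slight, and our vehicle wells receive the same exposure. To mislead us, it would have to act substantially differently alongside the inhibitor, which is unlikely at this dose. We therefore keep the design, matching DMSO exactly and renewing medium, fresh ascorbate and treatment every two to three days.

At each time point, we fix replicate wells, stain with Alizarin Red S at about pH 4.2 and wash identically. We image whole wells under fixed settings and apply one threshold to coded images, recording stained fraction, nodule number, individual area and circularity. We average wells within each experiment, giving three independent replicates, and compare treatments over time with experiment as a block.

We read later onset with eventual catch-up as delay, persistently smaller area as reduced mineralization through day 27, and lower circularity among similarly sized nodules as more irregular growth. Consistent differences from vehicle can be attributed to 2-bromopalmitate treatment.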